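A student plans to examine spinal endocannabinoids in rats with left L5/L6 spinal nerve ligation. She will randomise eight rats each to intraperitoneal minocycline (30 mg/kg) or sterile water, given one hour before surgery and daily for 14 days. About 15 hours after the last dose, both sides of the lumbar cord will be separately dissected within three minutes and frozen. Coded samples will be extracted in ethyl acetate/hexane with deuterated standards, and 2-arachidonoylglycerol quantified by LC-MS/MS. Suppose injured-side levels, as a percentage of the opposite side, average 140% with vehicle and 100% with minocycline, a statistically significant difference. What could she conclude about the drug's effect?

The handling deserves a look because 2-arachidonoylglycerol (2-AG) changes quickly after death and rearranges to 1-AG, especially in warm, protic or alkaline conditions. Three minutes is enough to shift absolute levels, but to produce your pattern the delay would have to favour one side, and do so differently between treatments. That is unlikely with the same dissection routine. Freezing and ethyl acetate/hexane limit rearrangement, while the deuterated standard tracks extraction losses and adsorption to tubes. Just integrate the isomers consistently.

Could the injections interfere with the measurement? Both groups receive water. Minocycline reaches the cord and chelates metals, but residual drug should extract poorly into this solvent, has a different mass, and would be present on both sides. Any ion suppression should also affect the internal standard. It is an implausible source of a one-sided difference of 40 percentage points.

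The denominator matters to the wording. The ratio would also reach 100% if minocycline raised the opposite side by 40% while leaving the injured side unchanged. That is less likely than suppression of a local injury response, and the concentrations she already has for each side will distinguish the two.

She could conclude that minocycline begun before ligation reduces the injured side's relative excess of 2-AG at two weeks, leaving no asymmetry on average. If opposite-side concentrations are similar between groups, she can describe this as suppression of the injured-side elevation. Reduced microglial activity is a plausible explanation, but these measurements do not identify the cells responsible or show an effect on pain.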